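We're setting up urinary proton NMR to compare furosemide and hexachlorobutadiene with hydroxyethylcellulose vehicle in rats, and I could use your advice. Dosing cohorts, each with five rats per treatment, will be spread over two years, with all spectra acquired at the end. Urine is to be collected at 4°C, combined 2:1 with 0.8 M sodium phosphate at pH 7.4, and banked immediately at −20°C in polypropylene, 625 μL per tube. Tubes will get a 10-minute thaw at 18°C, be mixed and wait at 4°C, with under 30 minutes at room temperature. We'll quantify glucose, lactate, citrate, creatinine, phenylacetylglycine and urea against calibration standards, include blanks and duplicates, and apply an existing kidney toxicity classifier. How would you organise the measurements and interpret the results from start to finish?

I start with what the peaks count: dissolved protons, whose positions also depend on pH. Could storage mimic or hide injury? Bacteria could consume glucose and citrate or produce lactate, but cold collection and immediate freezing largely prevent that, and the thaw is brief. These metabolites are fairly robust when frozen. I would expect drift of roughly a few to ten percent, against severalfold glucose and lactate increases with substantial tubular injury. Each cohort also has equally aged vehicle samples, so storage is unlikely to change the classification.

Could the buffer alter the signal? At about 0.27 M, some disodium phosphate can crystallise in the cold, shifting pH and hence citrate peaks. That reverses with warming and mixing, so I would simply make sure each sample is clear before transfer.

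Urea is the signal I would read most cautiously, because its protons exchange with water and lose intensity during water suppression. Standards matched for buffer, pH and acquisition compensate for much of that, and the other five can be measured from carbon-bound protons.

If there were no injury, what would I see? Furosemide would still dilute the urine, lowering most concentrations together, but dilution would not selectively raise glucose and lactate relative to creatinine.

I would therefore go ahead with your banking plan, recording urine volumes and collection times. At the end, I would thaw small batches interleaving cohorts and treatments, add lock solvent and reference consistently, and acquire at one temperature alongside blanks, duplicates and buffer-matched standards. I would correct for the 1.5-fold dilution, report excretion or creatinine ratios alongside concentrations, and use the classifier's original preprocessing. I expect an effective hexachlorobutadiene dose to give a proximal tubular injury pattern, with raised glucose and lactate and often lower citrate, while furosemide mainly gives dilution and vehicle stays normal across cohorts.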